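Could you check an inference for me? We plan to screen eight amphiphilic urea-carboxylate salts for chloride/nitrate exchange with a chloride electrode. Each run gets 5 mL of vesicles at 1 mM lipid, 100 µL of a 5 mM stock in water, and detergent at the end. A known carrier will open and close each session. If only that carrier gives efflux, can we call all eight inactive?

An unresponsive electrode is the obvious fear, but a signal from your known carrier would dispose of it. I am more concerned that molecules which associate with each other are being delivered in only one way. Their state in a concentrated stock can depend on the solvent, so a negative may describe the preparation alone.

Your preparation uses plain water, from which some salts of this family show no significant chloride transport, although they give modest efflux from DMSO. You could discard working transporters. Mostly aqueous stocks can succeed in a pH-gradient assay, for unknown reasons, and labs' results are mixed, so test this yourself.

Make 5 mM stocks in neat DMSO your default. Add 100 µL directly to the stirred vesicles, then try larger volumes with matched blanks until solvent leakage interferes. Compare with water at equal doses on one vesicle batch, and report each stock's solvent and concentration. Call no aqueous negative inactive until you have retested it from DMSO.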